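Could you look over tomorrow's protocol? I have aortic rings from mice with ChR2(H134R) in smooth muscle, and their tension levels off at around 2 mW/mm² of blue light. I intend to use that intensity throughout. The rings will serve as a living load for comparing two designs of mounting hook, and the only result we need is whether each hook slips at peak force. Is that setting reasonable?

Yes, use 2 mW/mm². Bright light causes trouble when contraction is taken as a measure of L-type channel activity, because calcium apparently enters through ChR2 and conceals channel block. Your rings only have to pull on a hook, and the load is the same wherever the calcium comes from. Measure irradiance at the tissue, illuminate until tension plateaus, and record the force at any slip. Alternate the two designs through the day, and check that both are exposed to comparable peak forces.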